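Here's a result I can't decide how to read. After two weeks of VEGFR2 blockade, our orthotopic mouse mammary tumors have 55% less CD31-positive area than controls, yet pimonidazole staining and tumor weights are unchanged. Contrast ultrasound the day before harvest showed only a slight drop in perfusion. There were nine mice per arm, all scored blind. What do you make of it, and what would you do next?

My best bet is that the blockade pruned vessels that carried little blood. CD31 labels endothelium whether or not it is perfused, and VEGFR2 inhibition preferentially removes immature sprouts while sparing vessels supported by pericytes. Losing half the area could therefore leave flow, oxygenation and growth largely intact. The survivors may also work better, but these data alone do not establish normalization.

The next possibility is that the area measurement overstates vessel loss, because vessels became narrower or CD31 staining fell below your threshold. A third is a sampling mismatch: ultrasound may mostly reflect a well-perfused rim, including co-opted host vessels, while histology captures a depleted core. Necrotic tissue does not bind pimonidazole but still adds weight, so extra necrosis could be hidden in both readouts.

I would start with the existing blocks. Stain for CD31 with ERG and a pericyte marker such as NG2 or desmin, then measure vessel number, caliber and coverage separately in rim and core. Selective pruning predicts fewer bare vessels with a similar number of covered vessels per mm². Use absolute density, because percentage coverage rises simply when bare vessels disappear. Preserved vessel and ERG counts would instead suggest narrowing or dimmer CD31. Score necrosis on H&E, rescore pimonidazole within viable tumor only, and add Ki67 and cleaved caspase-3 to catch effects that weight misses.

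Check the confidence intervals too. Nine mice per arm gives 80% power only for differences of about 1.4 standard deviations, so a moderate effect on growth or hypoxia remains possible.

The decisive experiment is to inject fluorescent tomato lectin intravenously, typically 100 µg about ten minutes before harvest, with pimonidazole at 60 mg/kg an hour before harvest. Similar perfused vessel density despite fewer total vessels would confirm that mostly nonfunctional vessels were lost. If perfused density also halves, the survivors are probably carrying more flow each. Include a group at days three to five, when transient normalization is easier to catch.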